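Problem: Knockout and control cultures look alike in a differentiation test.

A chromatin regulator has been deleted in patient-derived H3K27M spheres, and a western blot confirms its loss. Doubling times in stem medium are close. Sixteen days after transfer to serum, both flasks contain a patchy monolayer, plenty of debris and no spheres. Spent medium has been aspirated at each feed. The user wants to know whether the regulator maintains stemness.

Likely cause: The cultures are still in the die-off that can precede sphere regrowth. Aspiration may also have removed the rare floating survivors. A similar appearance now does not exclude an all-or-none difference later.

Remedy: Restart from serum-naive cells at one million per T25 in DMEM/F-12 containing 10% FBS, with no B27 or growth factors. When feeding, spin down the withdrawn medium and return the pellet. Leave the flasks unpassaged and photograph them weekly. Most importantly, wait until weeks four to five to score them, then count floating spheres in ten random fields each. Perform three independent experiments.

If markers still match: Check which cells were sampled. Control monolayers can lose expression of the target and mimic the deletion, so collect the suspended and attached fractions individually at week 10.

If only controls regrow: Confirm with a guide-resistant copy of the gene, accepting that rescue may be partial.

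If neither regrows: Extend to a few months. Experience covers few lines, and some never form spheres again, which leaves the question open.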